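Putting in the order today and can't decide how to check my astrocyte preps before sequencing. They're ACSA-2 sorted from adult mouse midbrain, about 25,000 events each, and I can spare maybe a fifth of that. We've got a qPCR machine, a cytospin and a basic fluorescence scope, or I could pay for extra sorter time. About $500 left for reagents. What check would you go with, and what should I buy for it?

I'd go with a small qPCR panel, since it measures contaminating RNA, which is what will affect your sequencing. Sort about 2,000 to 5,000 events into a separate tube of lysis buffer, and keep some unsorted suspension for comparison.

Buy SYBR master mix, a small reverse transcription kit and primers for Slc1a3 and Aldh1l1 (astrocytes), Snap25 (neurons), Mbp (oligodendrocytes and myelin), Pdgfra (OPCs), Cx3cr1 (microglia), Cldn5 (endothelium) and Actb. Allow roughly $100 for primers, $100 for mix and $200 for reverse transcription. Use your library RNA extraction kit if you have spare preps, or TRIzol LS with glycogen if the budget stretches.

Reverse transcribe the whole aliquot and run 10 µl duplicates for 40 cycles, with no-template controls. Use intron-spanning primers and test them on diluted unsorted cDNA first. Relative to Actb, look for astrocyte enrichment and roughly tenfold or better depletion of the other markers, treating Cts above 35 as borderline. Watch Mbp particularly, as midbrain is rich in myelin. If Snap25 or Cldn5 is poorly depleted, try collecting only ACSA-2-high events and repeat the qPCR, since intermediate events can carry neuronal and endothelial RNA despite passing as live singlets.

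If you need percentage purity, rerun a few hundred events during your existing sort. A cytospin stained for SOX9 and DAPI is better for checking whether events are intact cells, but losses are high with so few.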